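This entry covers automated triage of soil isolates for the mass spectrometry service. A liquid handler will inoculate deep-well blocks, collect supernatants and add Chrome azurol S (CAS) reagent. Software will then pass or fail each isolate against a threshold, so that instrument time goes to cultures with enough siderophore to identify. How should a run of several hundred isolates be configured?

Most people would first fill every block with low-phosphate succinate medium and allot one well per isolate. That can fail strong producers, because titers vary with carbon source, sometimes fivefold, and no one source suits every strain. Using only glucose has the same weakness.

1. Assign every isolate to two blocks, one with 20 mM glucose and one with 30 mM succinate. These supply equal carbon, and the pairing is your main protection against false negatives. Add a 5 mM benzoate block if capacity allows.
2. Start from M9-type medium with about 70 mM phosphate and no added iron. One-tenth phosphate can cost up to two-thirds of the yield in Rhodococcus erythropolis B7g, which is a reason to check your own strains.
3. Before loading the whole collection, run a few isolates in duplicate on both substrates at both phosphate levels. Record biomass, pH and titer at the same dilution so that the comparison is fair. Retain full phosphate if it gives more, and otherwise lower it.
4. Wash inocula three times in saline to limit carryover of iron and nutrients.
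5. Schedule collections for days 3, 5 and 9, since one harvest can miss a late or brief peak.
6. Program a fivefold water dilution of full-phosphate supernatants and medium blanks to control interference. Verify that diluted medium and water read alike with reagent.
7. Include desferrioxamine B standards in equally diluted medium so that plates are comparable. Add reagent and read at 630 nm once stable. Convert (blank − sample)/blank within the linear range and multiply by the dilution factor.
8. Route negatives to another substrate and CAS agar, because they may still be producers.
9. Apply the threshold to each isolate's maximum titer, and submit material from the substrate and day that gave it.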